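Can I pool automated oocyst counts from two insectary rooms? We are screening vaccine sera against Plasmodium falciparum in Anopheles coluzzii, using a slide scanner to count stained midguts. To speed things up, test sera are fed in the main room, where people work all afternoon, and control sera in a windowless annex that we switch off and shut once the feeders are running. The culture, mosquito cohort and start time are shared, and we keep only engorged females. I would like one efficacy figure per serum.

The detail that matters is that your controls sit in the dark while your test groups stay lit. Darkness around the meal raises both oocyst prevalence and intensity, even at the same feeding hour and with similar meal sizes. Expect more infection in the annex, which would look like blocking by your sera. Selecting engorged females cannot be relied on to prevent this. Serum, room and light coincide in your existing data, so no model can separate them. Repeat the feeds as follows.

1. Above all, light every cup alike. Use three hours of darkness before feeding, foil during it, and about 18 hours in an opaque container afterwards. Then return to 12:12.
2. Run control and test sera in both rooms, using identical enclosures. Measure the temperature and humidity inside them.
3. Find out how much light matters in your colony. Over several feeds, divide one cohort and culture between dark and lit cups in the same incubator. Compare meal sizes in a subsample, for example by counting red cells per midgut.
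4. Fit prevalence with a binomial model and counts with a negative binomial model, adding zero inflation if needed. Make serum a fixed effect, along with lighting where you varied it, and make feed and cup random effects. Inspect each feed separately too.
5. Look for controls with at least 50% prevalence and an intensity of at least five oocysts per midgut. Report those values beside efficacy, which is 100 × (1 − treated/control). Calculate it for both outcomes, because prevalence saturates as intensity rises.

The evidence comes from afternoon feeds in one laboratory, with one colony and one parasite strain, which is why step 3 is worthwhile. The mechanism is unknown, as is which part of the dark period matters most, so keep the whole period the same across groups.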